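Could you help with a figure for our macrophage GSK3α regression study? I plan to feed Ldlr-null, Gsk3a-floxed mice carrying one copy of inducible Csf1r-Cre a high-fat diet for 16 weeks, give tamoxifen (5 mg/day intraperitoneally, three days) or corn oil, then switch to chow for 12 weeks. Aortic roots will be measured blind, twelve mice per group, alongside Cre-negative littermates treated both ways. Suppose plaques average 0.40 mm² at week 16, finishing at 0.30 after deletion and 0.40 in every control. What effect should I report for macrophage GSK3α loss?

The comparison starts with what the injections do besides deleting Gsk3a. Tamoxifen at 5 mg a day is a substantial dose that can alter plasma lipids and linger after dosing, while intraperitoneal corn oil can inflame the peritoneum and disturb its macrophages. Either could affect atherosclerosis. However, Cre-negative littermates receive the same materials and finish at 0.40 mm² with or without tamoxifen, as do Cre-positive mice given oil. Neither the injections, the diet switch nor carriage of the transgene therefore explains the fall to 0.30 mm².

Tamoxifen also sends Cre into the nucleus, where it can damage DNA independently of the floxed gene. These controls do not isolate that effect, which would take tamoxifen-treated Cre-positive mice with unfloxed Gsk3a. To explain the result, though, a three-day pulse acting on one copy of Cre would have to leave plaques a quarter smaller twelve weeks later. Transient injury to a replenishable cell population is a less likely explanation than the deletion.

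Recombination outside macrophages also deserves consideration, since GSK3α loss in liver or muscle could change metabolism. That would require substantial deletion in hepatocytes or muscle fibres, where the Csf1r promoter has little activity. The realistic additional targets are monocytes, dendritic cells and some other myeloid cells, along with resident macrophages such as Kupffer cells. This affects how narrowly the responsible cells can be named, but leaves the measured effect intact.

The effect to report is a 0.10 mm², or 25%, reduction in aortic root plaque area relative to tamoxifen-treated Cre-negative littermates, with a confidence interval from the genotype-by-treatment comparison. Because the final area is also 25% below the week 16 baseline while controls stay level, this represents regression. The figure can show the baseline beside all four endpoint groups and describe the intervention as inducible GSK3α deletion in macrophages and related Csf1r-expressing myeloid cells.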